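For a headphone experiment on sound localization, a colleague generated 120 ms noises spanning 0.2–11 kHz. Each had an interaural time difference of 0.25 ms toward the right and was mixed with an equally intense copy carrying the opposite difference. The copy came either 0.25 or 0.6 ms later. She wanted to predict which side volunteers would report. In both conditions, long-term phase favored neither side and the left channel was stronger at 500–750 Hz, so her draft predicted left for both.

These spectra arise because a noise interferes with its copy, cutting different notches at each ear. For delay D and interaural time difference T, the gain at frequency f is 2|cos(πf(D+T))| on the leading side and 2|cos(πf(D−T))| on the lagging side. She should compare these over the entire bandwidth.

At 0.25 ms, D equals T, so the left gain is always 2 and that ear is never weaker. Her prediction of left holds.

At 0.6 ms, the stronger ear alternates across frequency, leaving little net pull however striking 500–750 Hz looks. She should predict right, the leading side. Neutral long-term phase conceals momentary time differences that tend to favor the lead as each band's envelope rises and the lag as it falls. Listeners plausibly emphasize the rises, although that mechanism is unproven.

Thus the overlap itself helps the lead. She can estimate its contribution at 0.6 ms by also presenting independent noises with the same timing and subtracting those responses from the identical-noise responses.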